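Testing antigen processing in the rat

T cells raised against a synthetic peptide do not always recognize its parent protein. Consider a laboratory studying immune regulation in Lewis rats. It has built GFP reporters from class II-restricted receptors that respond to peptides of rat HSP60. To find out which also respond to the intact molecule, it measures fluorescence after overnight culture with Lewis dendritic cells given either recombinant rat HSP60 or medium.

HSP60 is a housekeeping protein, made by the dendritic cells themselves. Medium-only cultures may therefore activate an autoreactive receptor, pushing its stimulation index toward one. Treat both unfed and fed cells with anti-class II antibody or isotype at 10 µg/mL. A large isotype-minus-blockade difference in unfed cultures is grounds to keep the receptor. Then measure fed minus unfed using Lewis monocytes or blood mononuclear cells, whose weaker presentation may leave the increase visible. Such masking is sparsely documented, and blockade identifies no peptide, so verify the source by HSP60 knockdown.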